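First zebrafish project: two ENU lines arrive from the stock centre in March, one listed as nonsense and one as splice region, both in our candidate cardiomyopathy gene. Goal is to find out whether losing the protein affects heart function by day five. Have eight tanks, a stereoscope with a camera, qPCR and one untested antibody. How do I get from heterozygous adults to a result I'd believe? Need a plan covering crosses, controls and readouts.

I'd build the result around crossing the two lines together. ENU lines carry many background mutations, so a defect in compound heterozygotes is far more convincing than one from either incross.

Fin clip the adults, confirm both mutations by sequencing, and set up KASP or restriction genotyping. Allow two tanks for carriers, two for wild types and four for outcrossed offspring. Outcross immediately, since that generation takes three months to breed.

Meanwhile, run the intercross and both incrosses. Each gives one quarter mutants, with wild-type siblings as controls. Raise embryos at 28.5°C without PTU, and image about 60 per clutch from three different pairs, genotyping afterwards so scoring is blind.

At days three and five, mount larvae laterally in 3% methylcellulose and record ten seconds, ideally at 60 frames per second or more. Keep temperature and any tricaine exposure constant, since both alter heart function. House larvae individually in multiwell plates, and measure the following:

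- Use ventricular fractional area change, averaged over five beats, as your primary endpoint, with clutch included in the analysis.
- Count heart rate and note irregular rhythm.
- Score oedema, looping and body length. Dysfunction preceding general sickness suggests a primary heart defect.

Then establish whether the alleles remove the protein, using genotyped pools:

- Sequence RT-PCR products spanning the splice variant. Do this early, because variants outside an intron's first or last two bases often allow some normal splicing, and in-frame exon skipping can leave nearly full-sized protein. Leakiness may vary by tissue, so include isolated hearts if you can.
- Use qPCR to look for nonsense-mediated decay and upregulated paralogues.
- Blot both homozygous mutants beside wild types. A correctly sized band that disappears supports both antibody and allele, although truncated protein could lack the epitope. If only the nonsense mutant loses it, the splice allele still makes protein. A band in all three suggests cross-reactivity.

I'd believe a defect that appears in compound heterozygotes and homozygotes and persists after outcrossing. If the splice allele is leaky or harmless, normal compound heterozygotes tell you little, so rely on nonsense homozygotes and use F0 CRISPR knockouts with three guides as your independent test. If hearts look normal, consider paralogue compensation, maternal contribution or later onset before dismissing the gene.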